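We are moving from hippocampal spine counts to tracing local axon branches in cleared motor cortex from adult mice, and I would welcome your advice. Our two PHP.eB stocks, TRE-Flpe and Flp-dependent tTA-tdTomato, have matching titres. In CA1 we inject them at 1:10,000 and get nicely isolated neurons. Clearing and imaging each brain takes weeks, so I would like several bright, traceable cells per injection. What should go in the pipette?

Start near 1:300. Cell types differ in how easily Flpe triggers labelling, so your CA1 mixture would probably leave cortex nearly dark. Combine 3 µl of undiluted tTA-tdTomato amplifier, 1 µl of hundredfold-diluted Flpe driver and 1 µl of a green infection marker. Also try 1:100 and 1:1,000, varying the driver alone, since diluting everything reduces activation nonlinearly. Inspect ordinary sections at three weeks. Many green cells with few red ones mean you need more driver. Commit to clearing once a ratio gives separable neurons just outside the injection centre.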